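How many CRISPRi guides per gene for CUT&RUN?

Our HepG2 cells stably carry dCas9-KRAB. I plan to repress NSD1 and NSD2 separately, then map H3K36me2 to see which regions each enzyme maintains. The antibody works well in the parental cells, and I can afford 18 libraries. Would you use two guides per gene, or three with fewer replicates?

First find out whether you have two genes to repress. HepG2 carries almost no NSD1 mRNA, around 1% of TBP or less, so those guides will probably yield only noise and off-target changes. An unchanged map would look misleadingly like redundancy.

Whatever phenotypes have been published, assay both targets in your dCas9 stock by RT-qPCR and western blot, alongside cells known to express them. Keep NSD1 if a band of the right size vanishes on repression. If it is undetectable, spend its libraries on NSD2 guides and replicates, provided NSD2 passes.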